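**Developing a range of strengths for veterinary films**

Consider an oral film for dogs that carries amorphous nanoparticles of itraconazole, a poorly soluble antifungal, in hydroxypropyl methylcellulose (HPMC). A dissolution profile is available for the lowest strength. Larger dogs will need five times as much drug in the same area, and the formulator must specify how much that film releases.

The specification needs its own measurement. In HPMC films of curcumin–chitosan nanoparticles, raising the loading can lower the absolute mass released, so even assuming unchanged output can overestimate it. For itraconazole this is a risk to check. Test both strengths together, comparing mass and percentage. If release collapses, repeat under verified sink conditions, assaying filtered medium, unfiltered medium and extracted spent film. Recovered release or drug solids in the medium call for fixing the assay. Keep HPMC if release is adequate. If drug remains in the film, first try hydroxypropyl starch, which rescues the curcumin formulation where minor adjustments fail.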